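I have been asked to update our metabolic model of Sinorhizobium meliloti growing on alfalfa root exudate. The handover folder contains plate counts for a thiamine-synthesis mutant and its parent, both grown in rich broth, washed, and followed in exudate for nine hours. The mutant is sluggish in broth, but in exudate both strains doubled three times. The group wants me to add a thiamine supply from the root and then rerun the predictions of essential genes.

Adding that supply would make thiamine synthesis look dispensable, so I need to justify it first. Thiamine is reused, washing leaves it inside cells, and an eightfold surplus covers three doublings. Sluggishness in broth doesn't exclude this, since demand in exudate may be lower.

I'll request both strains grown in defined medium with limiting and with ample thiamine, then followed longer in exudate, with and without thiamine restored. If only the depleted mutant stalls and thiamine rescues it, synthesis stays required in my model. If it keeps pace over many generations, root supply becomes worth testing.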